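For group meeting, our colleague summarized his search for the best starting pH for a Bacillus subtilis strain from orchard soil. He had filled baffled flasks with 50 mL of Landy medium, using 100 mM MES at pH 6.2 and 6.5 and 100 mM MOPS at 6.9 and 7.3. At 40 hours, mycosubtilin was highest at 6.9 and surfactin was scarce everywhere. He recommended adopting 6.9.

A flask titer reflects the buffer as well as the pH. MES at 100 mM can reduce mycosubtilin to a small fraction of its level in MOPS, so this ranking cannot establish that 6.9 is best. He should use 100 mM MOPS across the series, even though pH will wander slightly further. Sensitivity is poorly documented across strains, and a parallel MES set at 6.5 would check his. He should also collect 12-hourly samples through at least 72 hours, because surfactin may climb late while mycosubtilin may already be declining.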